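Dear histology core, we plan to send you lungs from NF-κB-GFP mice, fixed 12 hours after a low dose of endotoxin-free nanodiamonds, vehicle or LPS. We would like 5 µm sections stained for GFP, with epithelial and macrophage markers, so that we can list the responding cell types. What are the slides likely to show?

You would be scoring a possibly slight effect with a test suited to a large one, and effects short of a threshold look like nothing. In worms, a mutation that partly rescues a heat-sensitive defect can yield almost no survivors at the screening temperature, yet clearly work at slightly cooler temperatures.

We expect bright LPS slides, but suspect that nanodiamond slides will resemble vehicle, leaving real responders off your list. Carbon nanoparticles can inflame lungs without any cell staining, probably through limited sensitivity.

To settle it for your material, reserve unfixed lungs for at least four independent preparations per group. Purify type II cells and macrophages, and run qPCR for Cxcl1, Cxcl5, Tnf and Nfkbia. List any population in which several targets consistently exceed vehicle, however dark our slides are.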